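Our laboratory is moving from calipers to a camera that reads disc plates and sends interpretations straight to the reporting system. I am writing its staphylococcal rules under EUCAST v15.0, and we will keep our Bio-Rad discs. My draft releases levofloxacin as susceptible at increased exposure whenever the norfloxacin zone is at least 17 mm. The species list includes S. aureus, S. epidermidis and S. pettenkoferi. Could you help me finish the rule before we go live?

Add a species exception that holds the levofloxacin result for every Staphylococcus pettenkoferi until a measured minimum inhibitory concentration (MIC) is entered. In European clinical isolates of this species tested with your discs, levofloxacin-resistant organisms can pass the 17 mm screen with zones in the low to mid 20s. A camera will measure such a zone accurately and still release the wrong answer.

Have the MALDI-TOF identification trigger the hold and order levofloxacin broth microdilution alongside the disc test. Program an MIC above 1 mg/L as resistant, and one above 0.001 up to 1 mg/L as susceptible at increased exposure. If a passing isolate has a resistant MIC, the bench can recheck it with a levofloxacin gradient strip.

Store the actual diameters, but do not use them to trigger the order. A pass far below the usual 36 mm or so is a warning, yet size is not a validated way to select isolates.

Go live with your draft rule for the other staphylococci, and let only the MIC fill the levofloxacin field for S. pettenkoferi.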